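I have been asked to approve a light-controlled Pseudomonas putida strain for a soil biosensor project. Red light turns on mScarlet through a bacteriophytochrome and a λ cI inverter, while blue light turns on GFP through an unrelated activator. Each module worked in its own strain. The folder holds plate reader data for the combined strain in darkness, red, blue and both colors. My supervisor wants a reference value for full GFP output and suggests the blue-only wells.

Those readings come from cells making a third product that the reader never sees. The inverter holds mScarlet off by producing cI, so the blue-only wells, which look least loaded, are rich in repressor. High cI can depress a neighboring circuit without any designed operator there. My proposed reference could therefore be too low.

I will label darkness and blue-only as high cI, and both red conditions as low cI. Then I will calculate R = P(blue plus red) / P(blue only), where P is background-corrected GFP per OD. Burden from mScarlet would push R below one, whereas repressor-associated suppression would push it above. A value near one could conceal both. Strong blue can also trip the red sensor, so I need to check mScarlet in the blue-only wells.

Before approving anything, I want the same measurements with the inverter removed and the sensor retained. If the red dependence vanishes, that implicates the inverter, although the control's weaker, reversed output leaves burden unmatched. This expectation rests on limited E. coli evidence, so that comparison must tell me whether it holds in Pseudomonas.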